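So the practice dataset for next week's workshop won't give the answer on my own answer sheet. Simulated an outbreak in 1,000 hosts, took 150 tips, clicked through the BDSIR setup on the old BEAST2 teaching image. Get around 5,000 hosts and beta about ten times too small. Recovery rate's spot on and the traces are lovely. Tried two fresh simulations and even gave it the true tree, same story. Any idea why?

Your answer sheet is probably fine. With default priors, old BEAST2 BDSIR (v2.1.3 in particular) can overestimate hosts and underestimate beta while getting recovery right. Early growth depends on their product, so they trade off, though why the error runs this way is unclear. It doesn't happen with every setup, so check yours as below. Three simulations and the true tree argue against bad luck and tree estimation, and lovely traces only show that the sampler has settled.

Start with the priors. Population size also trades off against sampling proportion, and beta follows because it is R0 times the recovery rate divided by S0. Open the XML and see whether the prior favours values near 5,000, remembering that a lognormal's M is in log space unless the real space box is ticked. Then rerun on the true tree with the sampling proportion and origin fixed at their true values. That proportion is 150 divided by all removals during sampling. If you get about 1,000, you have a workable setup, but the bias can persist even when the posterior moves off the prior.

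Your numbers put R0 at about half the truth, which the bias alone could do, but compare the logged R0 with your answer sheet. If it's right, your beta conversion is off. If it's low, check that the simulation matches the model: BDSIR assumes infections occur at beta times S times I, with a constant chance of sampling at removal. Taking the first 150 tips leaves little depletion to see, and taking them all at one time breaks the sampling assumption.

If all that matches, run the same tree and priors on a fresh install with the latest compatible package, and try more trajectory intervals. If changing only the version cures it, replace the image. If both fail, your simulation is a good test case for the maintainers. Also try approximate Bayesian computation with a tree-shape kernel, which matches simulated trees to yours. It can do better on hosts and beta, but keep BEAST2 for recovery and sampling rates.

For next week, hand out a tested XML and precomputed logs, and keep the true values on the answer sheet. If BDSIR still misses them, use that to show that convergence doesn't guarantee accuracy, or teach the birth-death skyline on the same data and have students estimate the falling reproduction number.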